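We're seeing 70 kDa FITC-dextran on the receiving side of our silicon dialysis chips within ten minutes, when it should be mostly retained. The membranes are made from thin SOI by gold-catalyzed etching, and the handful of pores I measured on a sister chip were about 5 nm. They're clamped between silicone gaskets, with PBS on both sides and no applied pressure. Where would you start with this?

I'd start by looking for a leak, most likely a crack or pinhole in the membrane, followed by a path around the gasket. At roughly 12 nm across, 70 kDa dextran should barely pass 5 nm pores. Free dye or small dextran fragments could also fool you, and a handful of measurements would miss rare large pores left by gold aggregates, or slits. In very thin silicon on oxide, excess peroxide can drive gold sideways, cutting long, narrow slits that flexible dextran might slip through.

First, spin some receiving solution through a 10 kDa centrifugal filter. If the fluorescence passes through, clean your stock on a desalting column or wash it repeatedly on a 30 kDa filter. If it stays behind, clamp an unetched chip in the same cell. Transfer with that blank points to the seal or clamping damage, so use fresh gaskets, keep them clear of the windows, and tighten gently against a spacer.

If the blank holds, inspect your porous membrane under a microscope before and after clamping, then add 50 to 100 nm fluorescent beads. Their passage indicates tears or large holes. If only dextran passes, image that chip widely for slits and oversized or merged pores. For oversized or merged pores, make the next batch with fresh, more dilute colloid and a shorter etch. For slits, try about 20 mM peroxide with concentrated HF on a test chip.

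Fill both chambers slowly, with vents open and levels equal, since pipetting into a closed chamber can burst these membranes.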